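Field spectrometers estimate a crop's water status from reflected light. Each may repeat closely, yet two with different mirrors and gratings can disagree, possibly through stray light and detector background. An instrument change can then pass for a drier season.

Neuroscientists ask which layer of an artificial network best matches a brain region. The answer can hold across groups of listeners, then change with the scoring method. In both cases, repetition says nothing about a choice that never varied.

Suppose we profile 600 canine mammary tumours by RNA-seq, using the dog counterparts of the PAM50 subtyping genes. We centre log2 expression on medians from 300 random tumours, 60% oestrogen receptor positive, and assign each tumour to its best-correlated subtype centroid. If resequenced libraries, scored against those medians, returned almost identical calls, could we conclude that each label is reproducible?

Both rounds inherit one random choice, so whatever uncertainty it contributes is missing from their agreement. Those 300 tumours are our mirrors, or our scoring method, and the labels probably look firmer than they are. Unlike the optics, though, this choice adds sampling noise, which we can reduce.

In human RNA-seq, even large, receptor-matched references disagree on about 5% of calls, because many tumours nearly tie between two centroids. Recentring on equally weighted subtype means leaves about 1%. For dogs, that is a suspicion to test. Take your preliminary calls, compute each gene's mean within each subtype across all 600 tumours, and average those means equally. Subtract this from the original log2 values and reclassify. Then repeat everything from ten random subsets, and flag the tumours that still switch.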